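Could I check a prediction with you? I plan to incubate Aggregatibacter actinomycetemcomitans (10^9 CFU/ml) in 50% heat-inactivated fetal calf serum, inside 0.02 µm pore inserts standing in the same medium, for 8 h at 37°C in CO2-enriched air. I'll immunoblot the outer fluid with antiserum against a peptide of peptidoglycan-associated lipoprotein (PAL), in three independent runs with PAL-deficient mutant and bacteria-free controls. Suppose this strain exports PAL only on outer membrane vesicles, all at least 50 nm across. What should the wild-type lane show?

An intact 20 nm membrane should retain both bacteria and vesicles of at least 50 nm, and there is no appreciable pressure to squeeze vesicles through. PAL would therefore need to enter a smaller particle to reach the outer fluid.

Lysis is one possible route, since some cells in such a dense suspension will die over eight hours. However, PAL is lipid-anchored in the outer membrane and binds peptidoglycan, so lysis leaves it mainly on envelope fragments that are also retained. Heat inactivation removes complement killing, making extensive disruption unlikely.

Serum could also act as a carrier, because albumin and high-density lipoprotein survive heating and are small enough to cross. Yet a protein anchored by three acyl chains leaves a membrane very reluctantly without detergent. Roughly a percent of the total PAL might have to be solubilised to give a clear band in unconcentrated fluid, and trace transfer, followed by diffusion and dilution, will probably fall short.

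The wild-type lane should therefore show no detectable PAL band at about 17 kDa, matching the mutant and bacteria-free lanes. A sample from inside the insert should be strongly positive, confirming that the blank reflects retention.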